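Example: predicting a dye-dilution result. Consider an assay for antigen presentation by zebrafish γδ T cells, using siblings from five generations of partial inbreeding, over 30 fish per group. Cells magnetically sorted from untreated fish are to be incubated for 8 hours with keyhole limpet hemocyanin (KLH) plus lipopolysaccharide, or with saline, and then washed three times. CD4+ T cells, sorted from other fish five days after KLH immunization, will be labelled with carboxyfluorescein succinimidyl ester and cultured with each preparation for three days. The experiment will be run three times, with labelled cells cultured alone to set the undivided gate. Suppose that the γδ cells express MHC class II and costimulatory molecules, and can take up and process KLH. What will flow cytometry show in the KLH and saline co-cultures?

I start with the responders. Five days after immunization, the CD4+ population should contain an expanded minority of KLH-specific cells. Given γδ cells that process KLH and supply MHC class II and costimulation, those cells should divide, halving their dye each time.

My first concern is that partially inbred siblings need not be MHC-identical, so pooled cells could provoke an allogeneic response. To hide the result, that response would have to swamp antigen-driven division, or matching would have to be too rare for presentation. Five generations of inbreeding should leave considerable haplotype sharing, and an unprimed allogeneic response has little time to develop in three days. I expect some background in both co-cultures, with the primed response above it.

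I also wonder about LPS, since only the KLH preparation receives it. Three washes should remove most free LPS, and zebrafish cells respond relatively weakly to it. Activated γδ cells might increase bystander division somewhat, but probably much less than cognate antigen would. LPS-only and irrelevant-antigen preparations would establish how much of the difference is KLH-specific.

I therefore expect the KLH co-culture to show a clearly larger fraction of dye-diluted CD4+ cells, probably as a shoulder or a few dimmer peaks beside a substantial undivided peak. The saline co-culture should remain mostly bright, with a small divided fraction that may exceed that of cells cultured alone. I would gate on live CD4+ responders so that unlabelled γδ cells are not counted as divided, and read the response as the excess over saline.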